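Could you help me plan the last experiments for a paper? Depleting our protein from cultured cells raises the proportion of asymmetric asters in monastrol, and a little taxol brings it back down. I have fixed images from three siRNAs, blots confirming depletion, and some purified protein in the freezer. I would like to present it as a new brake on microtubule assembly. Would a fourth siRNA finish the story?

Spend the effort on finding out which way the protein acts. Losing an assembly factor can also cause asymmetry that taxol reverses, and no number of siRNAs separates that from losing a brake.

Begin in cells. After an hour on ice, rewarm depleted and control cultures and compare prometaphase spindle volumes over time. Fix a sample before warming so that cold-resistant remnants are not mistaken for rapid assembly.

Next, thaw your protein and test 1 µM with tubulin and 1 mM GTP at 37 °C, reading absorbance at 340 nm and checking for filaments by microscopy. A brake should suppress assembly where buffer and BSA controls polymerise. A promoter should induce it where they cannot, so also try 2.5–5 µM tubulin.

Keep your model if depletion speeds regrowth and the protein suppresses polymerisation. If both results are reversed, describe a promoter, whatever the asters suggested. Any statement about plus-end speed needs mitotic EB3 tracking.

Experience differs among labs, and nobody knows how often asters mislead, so treat this as a check on your own case.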